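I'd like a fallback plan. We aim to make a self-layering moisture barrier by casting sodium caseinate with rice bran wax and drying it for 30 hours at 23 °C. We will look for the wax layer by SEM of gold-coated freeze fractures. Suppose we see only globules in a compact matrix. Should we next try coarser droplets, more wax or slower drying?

All three options assume that a layer you cannot see has failed to form. But you would be seeking a difference in substance with a technique most sensitive to unevenness. Where neighbouring zones are tightly joined and crack as one piece, there may be little to mark the join.

Your globules would establish that some wax stayed inside, leaving the rest unaccounted for. You might then abandon a recipe that already layers. In pea protein films with candelilla wax, fracture SEM can miss wax-rich bands at both faces, probably because they offer so little relief. I can't say that caseinate and rice bran wax behave alike, but I would check before reformulating.

Repeat the same recipe with Sudan III dissolved in the wax before emulsification. Put cross-sections under differential interference contrast at roughly 200×, next to a wax-free film so that edge optics don't fool you. Any substantial layer should appear as a dye-rich band. Then examine the upper and lower surfaces separately by SEM at 1000–2500×, covering several fields, since deposits may be patchy. Conclude that the wax stayed dispersed, and change the recipe, only if the stain is spread throughout and both faces bear that out.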